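A fruit fly whose clock cells overproduce a protein unrelated to timekeeping can change how it divides activity between day and night. The burden of producing extra protein is possibly to blame. A candidate protein can therefore seem to regulate behaviour when compared only with flies making nothing extra.

In general, comparing a treatment with nothing lumps its specific action together with the cost of receiving it.

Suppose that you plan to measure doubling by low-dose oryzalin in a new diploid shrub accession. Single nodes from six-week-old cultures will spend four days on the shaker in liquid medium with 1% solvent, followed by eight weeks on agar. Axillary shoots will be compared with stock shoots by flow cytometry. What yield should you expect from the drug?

The stock shoots escape the whole ordeal of dosing, just as the control flies escape making protein. Oryzalin corresponds to the candidate, and the solvent and agitation to the burden. You may recover a few percent tetraploids, but the drug's share could be anywhere from all to none.

Shaking with solvent can produce tetraploids and mixoploids without an antimitotic, even from diploid axillary buds. This is documented in one species, and stress is an untested explanation, so no fixed correction applies.

1. Test stock shoots for existing mixoploidy.
2. Run a concurrent drug-free group with matching solvent, shaking, duration and subculturing.
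3. Size it like the treatment, aiming for 60 surviving shoots. No polyploids among n shoots still allows a background of roughly 3/n.
4. In both groups, record deaths and measure ploidy in one shoot per survivor.
5. Attribute doubling to oryzalin only if treated yield exceeds control yield by Fisher's exact test.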